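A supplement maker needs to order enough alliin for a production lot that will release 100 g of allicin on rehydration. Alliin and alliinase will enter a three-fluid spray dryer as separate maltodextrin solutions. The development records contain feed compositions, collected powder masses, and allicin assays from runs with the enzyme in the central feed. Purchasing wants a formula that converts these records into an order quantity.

The usual approach scales up the recorded yield, but that treats an avoidable loss as fixed. Following the alliin through the process shows why.

1. Two alliin molecules produce one allicin, so a mass m can supply at most 0.46m.

2. Let r be the fraction of solids collected, s the fraction of alliin surviving until use, and c the fraction converted after wetting. Assuming that prematurely formed allicin is lost, the release is A = 0.46mrsc. An allicin assay alone cannot distinguish low s from low c.

3. Sheltering enzyme in the core aims to raise c. There is little to gain, because alliinase survives mild drying in maltodextrin almost intact.

4. The value of s depends on contact while the droplet is wet. If its squared diameter shrinks at rate κ, a solute with diffusion coefficient D has Péclet number Pe = κ/(8D). The bulky enzyme has high Pe and accumulates at the surface, which hardens first. Alliin has low Pe and spreads into the core, which dries last. Centrally fed enzyme therefore probably meets alliin while still active, reducing s.

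5. It follows that alliin should enter through the inner channel and alliinase through the outer. Make a batch this way, with an enzyme-to-substrate mass ratio near 1:10 and an outlet no hotter than 50 °C.

6. Check the result, since this transport has not been observed directly. Dissolve the powder, wait an hour, and confirm that its allicin matches an equivalent blend of separately dried components. If it is low, add fresh enzyme. Recovery implicates c, while no recovery implicates s.

7. Calculate Y = sc as measured allicin divided by the sample's theoretical maximum. Using r and Y from the corrected batch, order m = 100/(0.46rY) grams, assuming sealed, dry storage.

Expect central enzyme to lower Y by a fifth or more. Because m varies as 1/Y, keeping that arrangement would mean buying at least a quarter more alliin.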